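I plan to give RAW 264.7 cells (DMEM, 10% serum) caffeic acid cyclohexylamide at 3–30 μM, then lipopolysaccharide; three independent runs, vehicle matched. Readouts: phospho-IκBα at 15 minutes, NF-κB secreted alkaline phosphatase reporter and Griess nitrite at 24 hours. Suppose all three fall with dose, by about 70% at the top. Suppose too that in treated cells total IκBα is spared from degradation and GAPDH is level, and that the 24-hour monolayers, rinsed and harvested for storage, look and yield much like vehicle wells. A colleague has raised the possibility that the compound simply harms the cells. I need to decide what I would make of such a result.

I would read this as real inhibition of lipopolysaccharide-driven NF-κB signalling, acting at or upstream of IκBα phosphorylation.

My colleague's question is reasonable, since dead or failing cells make less reporter and less nitrite. To account for a 70% fall, though, the damage would have to remove or disable most of the culture. Dying RAW 264.7 cells shrink, detach and come away on rinsing, so after 24 hours I would see thin monolayers and recover much less material. Instead, appearance and yield are close to vehicle. Those observations might miss a loss of roughly 10–20%, but that is far short of the effect.

The early blot also argues against cells that are still attached but generally sick. Phospho-IκBα is already down 15 minutes after stimulation, with GAPDH level, and treated cells contain more total IκBα than stimulated vehicle cells. Leakage or failed protein synthesis would not preserve that protein, whereas blocking its phosphorylation would. An energy collapse severe enough to stop phosphorylation that early would be very unlikely to leave a normal monolayer a day later.

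The three readouts thus fit one sequence, in which less IκBα is phosphorylated and degraded, NF-κB drives less transcription, and less nitric oxide is made. I would report dose-dependent suppression of the pathway at 3–30 μM, reaching about 70% without evident cell loss, with the target lying at IκB kinase or a step above it.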